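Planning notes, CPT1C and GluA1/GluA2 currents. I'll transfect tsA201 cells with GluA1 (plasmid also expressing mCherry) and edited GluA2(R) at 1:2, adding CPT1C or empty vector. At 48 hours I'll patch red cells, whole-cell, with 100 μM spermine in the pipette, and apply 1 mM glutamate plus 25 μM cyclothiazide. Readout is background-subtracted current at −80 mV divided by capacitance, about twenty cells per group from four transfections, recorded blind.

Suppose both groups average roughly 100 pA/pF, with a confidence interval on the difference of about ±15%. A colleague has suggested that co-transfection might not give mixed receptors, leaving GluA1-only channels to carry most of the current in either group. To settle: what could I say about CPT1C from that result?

If this result were to mislead you, the cause would have to be something that red fluorescence and a healthy current cannot reveal. Your colleague's suggestion is one candidate, since mCherry reports only the GluA1 plasmid, and spermine blocks GluA1-only channels weakly at −80 mV.

For those channels to carry most of the current, though, GluA2 would have to be missing or scarce in many recorded cells. Plasmids mixed in one transfection usually enter together, you supply GluA2 in twofold excess, and the two subunits preferentially assemble as heteromers. Marking the less abundant plasmid also works in your favour. GluA1 homomers have a higher conductance, so a minority could contribute disproportionately, but dominance is unlikely. Surplus GluA2(R) homomers traffic poorly and pass very little current.

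You can confirm this almost for free by adding a step to +60 mV or a voltage ramp. With your spermine, GluA1-only channels will pass little outward current, whereas heteromers will give a nearly linear relation.

The other unseen step is CPT1C expression, since its absence would also give equal currents. The same co-uptake argument makes widespread absence unlikely with a working construct, and staining a spare coverslip would document it.

You could say that CPT1C produced no detectable change in current density in cells expressing GluA1/GluA2, with effects larger than about 15% in either direction unlikely under these conditions. The currents are most probably carried by heteromers, so your colleague's concern does not overturn that reading. Keep the claim to current density in cyclothiazide, which does not test desensitisation or count surface receptors directly. Saying that CPT1C acts selectively on GluA1 homomers would require a GluA1-only comparison.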